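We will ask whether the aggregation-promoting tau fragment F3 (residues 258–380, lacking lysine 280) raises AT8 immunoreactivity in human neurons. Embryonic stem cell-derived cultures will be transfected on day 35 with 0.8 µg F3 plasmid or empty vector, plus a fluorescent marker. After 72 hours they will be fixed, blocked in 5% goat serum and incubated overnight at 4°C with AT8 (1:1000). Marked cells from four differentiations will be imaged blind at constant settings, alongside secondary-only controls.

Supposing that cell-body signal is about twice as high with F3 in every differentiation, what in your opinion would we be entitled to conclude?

The obvious reading is that F3 increases AT8-reactive tau in neuronal cell bodies. A twofold rise in all four differentiations, measured blind against an empty-vector control, is good evidence for that, provided the differentiation is treated as the unit of analysis.

The natural worry is that transfecting tau supplies more antigen, so that staining rises with no change in how the neuron handles its own protein. For that to happen, the antibody would have to recognise the introduced fragment. AT8 binds tau phosphorylated around serine 202 and threonine 205, and F3 begins at residue 258. The fragment therefore lacks the epitope and cannot contribute directly, however strongly it is expressed. The additional signal has to come from endogenous tau.

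That signal measures how much phosphorylated epitope is in the cell body. It could rise through increased phosphorylation, or through accumulation or redistribution of endogenous tau, and any of these would be a real effect of F3 on the readout you set out to test. A further claim about phosphorylation per tau molecule would need a total-tau antibody binding outside residues 258–380, and AT8 staining alone does not establish aggregation.

The straightforward conclusion holds. We would be entitled to say that, at 72 hours, F3 expression roughly doubles the AT8 immunoreactivity of endogenous tau in the cell bodies of these human neurons.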